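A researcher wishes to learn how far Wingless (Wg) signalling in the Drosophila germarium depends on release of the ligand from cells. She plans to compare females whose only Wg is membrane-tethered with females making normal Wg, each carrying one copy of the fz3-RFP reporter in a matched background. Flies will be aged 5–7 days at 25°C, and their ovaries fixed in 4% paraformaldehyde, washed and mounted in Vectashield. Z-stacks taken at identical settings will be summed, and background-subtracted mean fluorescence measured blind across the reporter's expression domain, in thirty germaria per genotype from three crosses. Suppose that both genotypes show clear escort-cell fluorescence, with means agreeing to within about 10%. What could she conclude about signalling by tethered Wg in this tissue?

She could conclude that overall Wnt reporter activity in escort cells is roughly preserved when Wg is tethered. She could not conclude that tethered Wg signals as well as normal Wg, or that release is unnecessary.

The reason is that fz3-RFP reports β-catenin-dependent transcription, whichever Wnt initiates it. To read it as a measure of Wg, she would need Wg to supply a substantial share of the signal, and that is doubtful in the germarium. Cap cells make Wnt6 as well as Wg, and escort cells themselves make Wnt2 and Wnt4, which sustain canonical signalling in the very cells she is measuring. Tethering Wg leaves all three in place.

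Sharing this background does not rescue the comparison, because it pushes the genotypes towards agreement. For illustration, if Wg normally supplied a tenth of the fluorescence, complete failure of tethered Wg to reach escort cells would give only a 10% fall. Fully effective and ineffective tethered Wg could thus both fit her result, however careful the blinding and replication.

She should first establish how much of the signal depends on Wg, by depleting it in adult cap cells, confirming the depletion and imaging identically. If fluorescence falls clearly in both backgrounds, their original agreement would support tethered Wg being sufficient for this response. If it barely changes with normal Wg depleted, this readout cannot answer her question.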